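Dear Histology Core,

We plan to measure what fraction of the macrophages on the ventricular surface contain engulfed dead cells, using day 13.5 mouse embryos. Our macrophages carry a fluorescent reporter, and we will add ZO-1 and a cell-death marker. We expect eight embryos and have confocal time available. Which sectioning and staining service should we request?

Dear colleague,

Your cells sit on an open boundary, held on one side only, and staining will expose them to repeated fluid movement. Wherever that is so, some objects may come loose, and those left need not represent the original population. Microbiologists meet this when perfusing antibiotic-treated bacteria. The flow pulls off some membrane bulges, which stop growing and persist, probably distorting the measured time to rupture.

Your macrophages are as exposed as those bulges. You would have fewer to score, and if feeding cells grip differently from the others, your fraction would be biased too. I can't say in which direction.

Please don't order slide-mounted cryosections, because these cells detach there as well and pile up on the glass. Ask us to embed the brains in agarose without opening the ventricles, and to cut 500 µm vibratome slices. Since cutting exposes the lumen, we will promptly drop more agarose over each slice and let it set before adding antibodies. This retains roughly the density and arrangement seen in living embryos, though the evidence comes from few animals. Allow one to three days for antibodies in a pilot, and score only evenly labelled depths away from the cut faces.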